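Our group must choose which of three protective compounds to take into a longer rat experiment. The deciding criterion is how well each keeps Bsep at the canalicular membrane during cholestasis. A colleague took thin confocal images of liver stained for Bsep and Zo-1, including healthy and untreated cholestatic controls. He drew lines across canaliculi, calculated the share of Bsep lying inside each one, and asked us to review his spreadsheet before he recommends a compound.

The recommendation should wait for rescoring. Inside/total tends to understate retrieval, leaving little separation between healthy and cholestatic liver in which to recognize protection. A useful compound could be dropped. The probable cause, though unproven, is that the canalicular center contains microvilli in some slices and bare lumen in others.

Exclude the center and measure at the junctions. Adding both sides, let M be Bsep in 0.5 µm windows centered on the Zo-1 peaks, N the adjoining 0.5 µm outward, and F a 1 µm window farther into each cell. Calculate M/(N + F), which is higher when Bsep stays at the membrane.

Choose lines without viewing Bsep. Their Zo-1 peaks should sit 0.8–2.5 µm apart and match within 15%, with flat tails and a trough below 20% of the smaller peak. Retain each image's 20–30 best for symmetry and trough depth.

Average by rat. First confirm that healthy animals agree and untreated cholestasis lowers the ratio. Then rank the compounds by how far they restore it, showing the uncertainty between animals.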